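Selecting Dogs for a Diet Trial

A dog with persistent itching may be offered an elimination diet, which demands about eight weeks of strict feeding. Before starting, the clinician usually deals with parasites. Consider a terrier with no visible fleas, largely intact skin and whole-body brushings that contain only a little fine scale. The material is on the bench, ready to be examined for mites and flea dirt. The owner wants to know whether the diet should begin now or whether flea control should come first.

The decision depends on how well a trace of flea dirt has been sought. A flea-allergic dog may carry very little, and overlooked fleas can keep it itching throughout the diet, making the outcome misleading. An oil mount alone is weak reassurance, since it may miss around half of the positives obtainable by adding a wet-paper test.

Remove hair and bloody crusts, and divide the dry debris equally. Spread one part over white blotting paper, apply three drops of water and leave it for ten minutes to dry. Tap the reverse side and inspect for reddish halos, which make even minute fragments noticeable. Mount the second part in liquid paraffin and search the full coverslip at ×40 for mites and for dark red, round or comma-shaped particles.

A single halo or characteristic particle puts flea control first, although an isolated paper positive warrants checking for bleeding skin. Two negatives mean only that dirt was not detected. The true sensitivity of these tests is uncertain, so a dog that proceeds to the diet should still be rechecked for fleas.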